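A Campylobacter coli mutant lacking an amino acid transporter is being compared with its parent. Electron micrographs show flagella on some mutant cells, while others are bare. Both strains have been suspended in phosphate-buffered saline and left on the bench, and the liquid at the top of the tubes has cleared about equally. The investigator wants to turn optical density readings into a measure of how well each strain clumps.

Clumps sink, so the turbidity lost from the top of a tube estimates the share of cells that have agglutinated:

Percent autoagglutination = 100 × (initial OD − later OD) / initial OD.

This quantity levels off with time. Once two strains both approach the plateau, they look alike whatever their rates. Because adhesion also depends on the surrounding liquid, equal clearing in saline cannot establish equal ability to clump.

We therefore need a medium and a time that keep the strains apart. In C. jejuni, Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, can expose a partial defect hidden in saline and plain broth. The detergent may weaken adhesion, although that explanation is untested.

Suspend the parent, the mutant and an aflagellate control in this medium at an OD600 of 1.0, using triplicate 5 mL volumes in glass. Read the top 1 mL immediately, then after 24 and 48 undisturbed hours at room temperature. A gap that closes suggests slower clumping. The recipe may not transfer to C. coli, so compare all three media before fixing your conditions.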